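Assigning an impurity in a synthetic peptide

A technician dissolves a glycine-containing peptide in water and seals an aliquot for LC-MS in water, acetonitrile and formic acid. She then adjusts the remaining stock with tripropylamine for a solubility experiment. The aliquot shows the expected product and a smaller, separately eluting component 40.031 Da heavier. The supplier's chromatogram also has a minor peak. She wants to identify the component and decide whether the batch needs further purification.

Treat this as an ordinary impurity investigation, beginning with the history of the material actually injected.

When a peptide contacts tripropylamine before analysis, propionaldehyde in the reagent can condense with its N-terminus and add exactly this mass. Trimethylamine and triethylamine can likewise add 12 and 26 Da. New or distilled reagent is no guarantee against this, and the remedy is to pretreat the base with a primary amine. Here, the aliquot was sealed before the base was added, and the mobile phases contain none. Tripropylamine cannot have caused the peak, so repeating this analysis with a scavenger would achieve nothing. Continue as usual.

First, verify the mass difference. Read each charge from the isotope spacing, select the monoisotopic peaks and calculate neutral mass as z × (m/z − 1.0073). Run a blank to exclude carryover.

Second, list explanations that fit the accurate mass. A gain of 40.031 Da corresponds to C₃H₄, which is the difference between proline and glycine. Misincorporation during synthesis is therefore one candidate, although mass alone does not establish it.

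Third, fragment both components under the same conditions. For a substitution, the b and y ions containing the affected position will be shifted, while the others will match. Find where the shift begins in each series and check whether that position should hold glycine. If it should not, ask the supplier about other synthesis or cleavage by-products.

Fourth, integrate the ultraviolet chromatogram near 214 nm. Divide the main peak area by the total peptide peak area and multiply by 100 to obtain area percent purity. Ion intensities are less suitable because related peptides can ionize differently.

Finally, compare the result with the specification for the intended experiment and with the supplier's trace. Accept the batch if it passes, and otherwise repurify it or request a replacement.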